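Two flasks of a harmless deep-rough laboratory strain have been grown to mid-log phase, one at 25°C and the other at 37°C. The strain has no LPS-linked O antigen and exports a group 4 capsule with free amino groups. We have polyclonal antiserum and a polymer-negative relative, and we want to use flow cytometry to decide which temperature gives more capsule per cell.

Write the mean fluorescence, with antibody in excess, as roughly

F = B + kCRE.

Here B is background, k is a detection constant, C is the original capsule, R is the fraction retained through handling, and E is the fraction still recognizable.

Subtracting the secondary-only mean removes B. The remainder tracks C only if R × E is consistent. Live staining preserves E, but loose capsule probably washes away, leaving R small and variable. A difference between flasks could then reflect pipetting.

Formaldehyde may lower E, yet polyclonal binding can survive, while cross-linking through amino groups probably raises and steadies R. Since discarded polymer cannot be recovered, fixation must precede washing.

Therefore, pellet once gently, resuspend at 2 × 10^7 cells/mL in plain PBS with 0.5% formalin, and agitate overnight at room temperature. Then wash, stain and compare F − B.

Experience with a single polymer supplies no general value for R. Check live against fixed portions at both temperatures, requiring stronger, steadier staining while polymer-negative and preimmune controls stay dark.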